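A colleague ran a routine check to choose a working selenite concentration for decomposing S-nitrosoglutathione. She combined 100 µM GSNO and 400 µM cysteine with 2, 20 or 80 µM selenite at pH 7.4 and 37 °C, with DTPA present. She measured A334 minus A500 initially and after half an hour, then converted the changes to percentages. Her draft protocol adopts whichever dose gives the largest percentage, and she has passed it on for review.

Repeat the series with spectra every 30 seconds, and replace the half-hour percentages with values from each curve's minimum. At 20 and 80 µM selenite, decomposition probably ends within the first few minutes. Broadly absorbing secondary products then lift the signal to a stable plateau, even with A500 subtracted. Her calculation counts this as leftover GSNO and so penalizes the fastest doses.

She should scan GSNO first, introduce selenite and then cysteine, and record for 30 minutes. With A = A334 − A500, the fraction lost is (A_start − A_min)/A_start. Each value needs its time, and any followed by a rebound should be marked as a lower bound. Disappearance of the 334 nm band supports completion, while growth in raw absorbance near 480 nm identifies the later products.

All three doses may decompose nearly everything, so the choice should rest on b from A(t) = c + a·exp(−bt), fitted before any upturn. The 2 µM dose may suit a routine endpoint assay, provided its full trace proves free of product interference.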